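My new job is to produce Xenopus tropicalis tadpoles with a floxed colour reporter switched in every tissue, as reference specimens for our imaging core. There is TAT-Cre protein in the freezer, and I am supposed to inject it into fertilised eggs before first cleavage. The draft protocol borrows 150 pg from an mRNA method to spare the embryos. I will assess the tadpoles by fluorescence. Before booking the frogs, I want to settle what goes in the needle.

That 150 pg worries me. In zebrafish, TAT-Cre gives no detectable switching at 100 pg and mostly mosaics at 0.5 ng, because too little enzyme goes in. Around 1 ng, most healthy larvae switch completely and early survival matches controls. Being timid could waste my whole clutch.

Perhaps mRNA manages on less because it keeps being translated. Whether or not that is right, I have to find the protein dose by injecting a range, particularly as frog eggs may want a different amount.

I'll centre the pilot on 1–2 ng, starting with 2 nL at 1 µg/µL into the egg itself and adjusting the volume if necessary. Siblings will get 0.5, 1, 2 or 5 ng, or buffer. I won't jump to 10 ng, which leaves about half of zebrafish embryos dead or malformed.

I'll record early health, then look for disappearance of the starting colour in tadpoles, since a mosaic shows the new colour too. After checking a few by PCR for the unrecombined allele, I'll use the dose that produces the most healthy, fully switched specimens.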